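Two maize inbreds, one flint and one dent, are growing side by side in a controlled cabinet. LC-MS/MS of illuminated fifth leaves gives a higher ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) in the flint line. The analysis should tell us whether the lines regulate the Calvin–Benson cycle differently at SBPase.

The natural first move is to verify the standards and test the difference statistically. However, most of maize's measured SBP can be inactive or another compound, which standards cannot show.

We will first give both inbreds ¹³CO₂ under growth conditions, sampling for an hour. For each metabolite and line, the active fraction f is approximately one minus the share still unlabelled at the plateau, after natural-abundance correction. We will report (SBP × f_SBP)/(S7P × f_S7P) as an estimate alongside the original ratio. Until then, we will draw only conclusions that hold without SBP.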